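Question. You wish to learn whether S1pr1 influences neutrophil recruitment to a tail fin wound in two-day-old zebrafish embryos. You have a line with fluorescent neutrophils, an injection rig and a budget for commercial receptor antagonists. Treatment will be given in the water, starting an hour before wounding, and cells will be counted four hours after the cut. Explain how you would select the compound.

Model answer. Blocking this receptor might be feared to disrupt early development, but treatment begins only after the circulation and neutrophils have formed.

The difficulty lies in buying a tool whose specificity was defined in one organism and applying it to another. A ligand distinguishes related proteins by small structural differences, which evolution need not preserve. Delivery through an animal's surface also leaves the internal dose unknown. The compound may therefore hit a different family member, several, or none.

Commercial S1P receptor antagonists are classified on mammalian receptors. A catalogue search would suggest VPC23019, listed for S1PR1 and S1PR3, and reject TY52156, listed for S1PR3. Any change in recruitment would then be attributed too narrowly, and the more useful drug overlooked.

The actual zebrafish profiles cannot be deduced, and their cause is untested. On limited rescue evidence, 50 µM VPC23019 appears to block four subtypes, whereas 100 µM TY52156 is selective for S1pr1. I would therefore start with TY52156, and let a rescue assay decide.

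I would inject separate groups of one-cell embryos with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a or s1pr5a (300 pg each), adjusting until the phenotypes were reproducible. Any other subtype expressed by neutrophils would need its own group. After exposure to drug or vehicle from 5.5 to 24 hours post fertilization, I would choose the compound and dose that reduced the affected fraction only for s1pr1. Since the wound assay uses older embryos and a shorter exposure, I would confirm its outcome by transient CRISPR knockout.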